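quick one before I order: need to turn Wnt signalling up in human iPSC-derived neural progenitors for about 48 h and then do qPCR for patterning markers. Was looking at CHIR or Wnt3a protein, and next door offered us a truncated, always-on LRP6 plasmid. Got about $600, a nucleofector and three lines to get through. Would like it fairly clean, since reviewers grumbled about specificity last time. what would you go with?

I'd buy CHIR99021 and spend the remainder on a small vial of Wnt3a to confirm the main result. CHIR is cheap and acts evenly across a culture, but GSK3 does more than regulate Wnt, so agreement with the ligand is your best answer to reviewers. Both should fit within $600 if you keep the wells small.

- Pilot CHIR at 0.5, 1, 2 and 3 µM in each line against matched DMSO, refreshing at 24 hours. Take the lowest dose that clearly induces AXIN2 and SP5, since dose itself changes regional identity.
- Run Wnt3a at 100 to 200 ng/ml in 48-well plates, also refreshed daily. Aliquot it with BSA, and expect a weaker response than with CHIR.
- If money remains, add Wnt3a plus DKK1 at about 200 ng/ml to show receptor dependence. DKK1 won't block CHIR, which acts downstream.

I'd pass on the LRP6 plasmid for now, because nucleofection adds stress and uneven expression that would muddy bulk qPCR across three lines. It becomes useful if Wnt3a barely raises AXIN2, in which case try it in one line against empty vector.

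Before ordering, check whether your progenitor medium already contains CHIR, as several recipes do.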